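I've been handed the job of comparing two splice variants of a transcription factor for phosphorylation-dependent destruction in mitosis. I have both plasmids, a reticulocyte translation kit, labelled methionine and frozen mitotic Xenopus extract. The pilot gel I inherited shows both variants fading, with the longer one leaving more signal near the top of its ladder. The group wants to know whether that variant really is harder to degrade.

My first thought is to add both translations directly, but the lysate could phosphorylate them unequally. A variant that starts further along might reach a hyperphosphorylated, protected state sooner and leave more behind. I'd be blaming the extract for something the kit began. That behaviour is only documented for one protein, so I need my own comparison.

I'll split each translation, keep an untreated sample, and give the other alkaline phosphatase beads for 30 minutes at 37°C, enough to reduce the ladder to its bottom band. Free enzyme won't do, since it would upset the extract. I'll add a plain-bead mock too. Everything then goes through desalting spin columns to remove beads and unincorporated methionine.

With counts and lysate matched, I'll put 2 µL into 18 µL of the same extract at 25°C and sample for an hour, dividing all bands together by their starting sum. If treatment narrows the gap between variants, preparation contributed to it. If treated and untreated agree across extracts, I can stop pretreating.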